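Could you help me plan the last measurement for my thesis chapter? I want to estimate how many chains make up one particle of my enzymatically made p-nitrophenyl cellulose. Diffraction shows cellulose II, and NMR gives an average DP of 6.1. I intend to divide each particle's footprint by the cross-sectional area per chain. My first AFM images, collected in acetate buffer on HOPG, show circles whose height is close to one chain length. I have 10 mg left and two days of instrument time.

Spend that time getting new footprints on mica. Your chain count is proportional to area, so a twofold error in width becomes a fourfold error in the answer. Circles are what this material typically gives on graphite, where it seems soft and the tip tracks it poorly. On mica you should see rigid sheets of almost the same height. Matching one chain length therefore says nothing about whether your areas are right.

**Prepare the sample the previous afternoon.** Take up 2 mg in 0.5 mL of water, giving 4 mg/mL. Cleave about 1 cm² of mica, leave it untreated, and coat it with 60 µL. Give it 16 hours to dry in air at room temperature.

**Rehydrate it in the morning.** Rinse with deionised water and remove what remains with a soft stream of carbon dioxide. Enclose the mica with nail polish, let that set, mount the sample, and pipette on about 220 µL of 50 mM sodium acetate (pH 5.0).

**Image gently.** Use tapping mode and a probe of around 0.25 N/m with a 5 nm radius, keeping the force low enough to leave sheets in place. Accept an outline only if it matches in trace and retrace and persists in a second scan. Collect phase, although adhesion makes it only a hint of rigidity.

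**Select and calculate.** Ignore overlapping clusters, and lower the loading on all samples if you cannot find separate sheets. Run several profiles over each one. Upright chains should give 0.5 nm × 6.1, or about 3 nm, plus a little for the label. Set aside anything near 8–10 nm, which may be doubled or contain longer chains. Then divide each single sheet's area by your area per chain.

**Qualify the result.** Your count applies to mica-bound, dried and rehydrated sheets. The support evidence is largely qualitative, mica may itself select or reorganise assemblies, and the influence of drying is unknown.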